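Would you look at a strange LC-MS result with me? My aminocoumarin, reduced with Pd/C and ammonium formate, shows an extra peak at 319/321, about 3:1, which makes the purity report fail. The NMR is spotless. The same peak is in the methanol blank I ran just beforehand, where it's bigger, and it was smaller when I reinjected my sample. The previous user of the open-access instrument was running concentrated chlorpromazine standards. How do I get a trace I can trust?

Flush the system and rerun, because this is almost certainly chlorpromazine carryover. Its protonated ion gives 319/321 at about 3:1, and your peak appears in the blank and fades with each injection.

- Wash the needle and loop with equal parts water, acetonitrile, methanol and isopropanol containing 0.5% formic acid, which shifts sticky amines better than methanol alone.
- Flush the column for 15 minutes with 95% acetonitrile containing 0.1% formic acid, then re-equilibrate.
- Run fresh blanks until clean, then inject a newly prepared sample, since the needle may have contaminated your vials.

If it persists, run a gradient without injecting. A clean trace points to the injector, so ask the manager to check the needle seat and rotor seal. Otherwise, swap the column. File the clean blank with your report.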